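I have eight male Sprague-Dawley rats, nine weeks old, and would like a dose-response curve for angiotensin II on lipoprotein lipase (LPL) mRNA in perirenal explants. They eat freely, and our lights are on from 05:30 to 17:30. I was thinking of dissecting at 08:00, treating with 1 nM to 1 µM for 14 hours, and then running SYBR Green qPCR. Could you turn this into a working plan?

Move your first euthanasia to 11:30, six hours into the light period. Free feeding alone will not secure a response. Fat from fed rats responds at six or twelve hours, when the relay protein phospholipase C β4 is plentiful, but not detectably at lights-on or in the middle of the night. Your 08:00 start is only 2.5 hours in, an untested time that could give you a misleadingly flat curve.

1. Check the timing with a few extra rats at 05:30 and 11:30, as the evidence behind it is modest. Compare their ΔΔCt values and use the scatter to judge whether eight is enough.
2. Keep chow and water available to the end. Work onward from 11:30, noting each time.
3. Freeze a little perirenal fat, then spread each rat's remainder across vehicle and all doses with equal preincubation. Keep 1 µM as your high, nonphysiological reference.
4. Normalize LPL Ct by subtracting reference Ct, subtract the matching vehicle value, and plot 2^(−ΔΔCt) against dose.
5. If nothing falls, check timing, feeding and the relay protein, then bypass it with 10-100 nM phorbol myristate acetate.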